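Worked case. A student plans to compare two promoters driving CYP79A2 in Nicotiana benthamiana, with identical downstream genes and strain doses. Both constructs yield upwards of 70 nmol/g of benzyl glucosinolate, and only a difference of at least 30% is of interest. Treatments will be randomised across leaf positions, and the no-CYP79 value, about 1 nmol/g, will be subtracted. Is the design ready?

Leaf age might seem a threat, but randomising positions keeps it from favouring either promoter.

The subtraction treats a biological background as constant, although a treatment can diminish the very background being corrected for. Active CYP79s can do this, so for a product near the control level, subtraction may wipe out a real activity.

For that to matter, the background must be a substantial share of the signal. Here, even its complete disappearance would cause an underestimate of 1 nmol/g in at least 70, or under 1.5%, which is trivial beside a 30% difference. Subtraction hardly matters so far above background. The student should run the design as written, subtract the control and compare the promoters.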